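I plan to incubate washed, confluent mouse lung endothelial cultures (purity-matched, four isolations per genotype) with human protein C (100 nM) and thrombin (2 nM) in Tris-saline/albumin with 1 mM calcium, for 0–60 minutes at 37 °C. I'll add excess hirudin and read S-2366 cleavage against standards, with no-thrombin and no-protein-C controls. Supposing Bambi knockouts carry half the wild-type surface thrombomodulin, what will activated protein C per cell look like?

Thrombin on its own is a very poor activator of protein C when calcium is present. Binding to thrombomodulin speeds the reaction roughly a thousandfold, and the endothelial protein C receptor helps further. Hirudin then stops activation and keeps thrombin from cleaving S-2366, so the colour reports the activated protein C that has accumulated.

Will that scale with thrombomodulin? As a rough estimate, 100,000 cells carrying 50,000 to 100,000 copies each in 200 µL give 0.04 to 0.08 nM. Your 2 nM thrombin is in large excess, so the same fraction of thrombomodulin will be occupied in both genotypes, probably half or more. Half the thrombomodulin therefore means half as many activating complexes.

That excess does make me wonder about all the unbound thrombin, since any protein C it activated would add to both genotypes and shrink the difference. But free thrombin outnumbers bound by only about fifty to one, against a thousandfold or greater disadvantage in rate. That puts it at roughly 5% of the wild-type signal or less, which would move a ratio of 0.50 to about 0.52. It would matter in calcium-free buffer, where free thrombin works much better, but you have 1 mM calcium, so it won't change the reading.

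Protein C at 100 nM is below saturation, but with so little enzyme complex you should consume only a modest fraction, and the time courses should stay close to linear.

So expect activated protein C per cell to rise steadily in both genotypes, with the knockout slope about half the wild-type slope, and about half as much product at each time point after zero. The no-thrombin and no-protein-C wells should sit near baseline. Fit a slope for each isolation and compare the four knockout values with the four wild-type values.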